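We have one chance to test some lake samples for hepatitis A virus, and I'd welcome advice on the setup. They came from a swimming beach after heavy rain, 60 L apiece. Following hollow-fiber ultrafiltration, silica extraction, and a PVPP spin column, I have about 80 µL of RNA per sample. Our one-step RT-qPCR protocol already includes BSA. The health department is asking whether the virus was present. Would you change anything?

Yes, supplement the master mix with T4 gene 32 protein to a final 25 ng/µL, and have your BSA, non-acetylated, at 400 ng/µL. Runoff carries humics that can outlast your cleanup and turn positives negative. Expect perhaps a cycle of relief from BSA, while this protein may provide five or more, apparently by helping reverse transcription. The benefit isn't firmly established, and experience elsewhere is uneven. Spend a little extract on a check: add hepatitis A control RNA to it and to water, and see whether the protein brings their Ct values closer.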